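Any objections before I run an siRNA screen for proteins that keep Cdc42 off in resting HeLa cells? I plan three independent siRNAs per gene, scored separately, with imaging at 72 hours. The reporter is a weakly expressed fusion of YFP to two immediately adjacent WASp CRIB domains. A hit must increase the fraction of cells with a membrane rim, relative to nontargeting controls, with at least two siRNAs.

Best answer: Off-target knockdown is the obvious objection, and requiring agreement between siRNAs deals reasonably with it. Mine is that your score assumes a reporter with twinned binding sites has a clean off state. Twinning can lift a low-level attraction above the threshold for visible localization, so that negatives already look positive.

Your negatives are the nontargeting wells. If they are full of rimmed cells, losing a real Cdc42 suppressor can add few more, and you'll miss it.

Expect that difficulty, because adjacent WASp CRIBs give unstimulated HeLa cells a rim even with a weak promoter. It probably reflects phosphoinositide binding, although that remains untested, and it shouldn't be taken as Cdc42 activity.

Rebuild before screening. Fuse one CRIB to dimericTomato, or move the fluorescent protein between the two. Each relocates better than a single domain, but only partly prevents the rim, so compare resting cells with a free fluorescent protein control. Use five minutes of rapamycin-driven ITSN1 recruitment as your positive control, and start the screen only once membrane-to-cytosol ratios clearly separate those wells from untreated ones.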